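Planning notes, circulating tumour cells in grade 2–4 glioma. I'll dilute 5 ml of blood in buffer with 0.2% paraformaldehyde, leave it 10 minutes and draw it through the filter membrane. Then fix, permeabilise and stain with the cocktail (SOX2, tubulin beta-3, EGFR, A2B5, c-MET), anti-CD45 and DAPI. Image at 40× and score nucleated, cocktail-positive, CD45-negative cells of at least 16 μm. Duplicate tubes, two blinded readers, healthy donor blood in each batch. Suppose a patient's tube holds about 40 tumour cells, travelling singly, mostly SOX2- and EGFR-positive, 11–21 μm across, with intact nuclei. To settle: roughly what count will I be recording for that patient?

The recorded count depends on how many of the 40 cells stay on the filter, stain and meet the scoring rule. Loss through the membrane is one possibility, but such filters typically have pores of roughly 7–8 μm, and brief fixation stiffens cells. Intact cells of 11–21 μm should mostly be retained, with any losses concentrated among the smallest. Since most express SOX2 and EGFR, most should also stain.

The larger loss comes at scoring. The 16 μm minimum sits in the middle of the stated size range, so a captured, nucleated, cocktail-positive, CD45-negative tumour cell of 13 μm will be seen and then rejected. If sizes are spread roughly symmetrically, about half will fail. For this loss to be minor, nearly all the cells would have to lie in the upper half of the range, and nothing suggests that. Flattening on the membrane or shrinkage during processing could move borderline cells either way, but rescuing an 11 μm cell would require about 45% enlargement. Duplicate tubes and both readers will agree on the undercount because they share the same rule.

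The recorded count will therefore be roughly 20 per 5 ml tube, perhaps 15–20 after capture and staining losses, about half the true number. To estimate the total, record the diameter of every nucleated, cocktail-positive, CD45-negative cell and lower or remove the cutoff, using the healthy donor filters to establish the background at smaller sizes. If the cutoff stays, the result should be reported as the count of cells at least 16 μm across.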